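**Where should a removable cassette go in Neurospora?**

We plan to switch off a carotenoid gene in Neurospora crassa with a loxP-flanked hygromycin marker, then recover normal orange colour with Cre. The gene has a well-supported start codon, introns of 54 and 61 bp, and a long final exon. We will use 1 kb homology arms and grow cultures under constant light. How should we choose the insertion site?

**Best answer**

Your edit is meant to be reversible, but undoing it leaves something behind. Leftover sequence can disturb a compact element that the cell has to process, even if every recognised signal survives, probably by changing local spacing or folding.

Here the leftover is at least 34 bp of loxP, whose repeats can form a hairpin, and the tempting hiding places are introns less than twice that long. Use one, and correctly excised strains might stay pale.

In Fusarium, a scar in a short intron can substantially weaken a gene despite intact splice signals, whereas one just upstream of the start codon can be nearly harmless. The full cassette can shut the gene off from either place, so try upstream. Make the arms meet about 7 bp before the start codon, deleting nothing. Minimise cloning remnants and orient the scar so that it adds no start codon.

Results differ between labs, and Neurospora needs its own check. Confirm that the insertion abolishes colour, then grow several PCR-confirmed excisants beside the wild type and disrupted parent from equal inocula, comparing both onset and depth of colour.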